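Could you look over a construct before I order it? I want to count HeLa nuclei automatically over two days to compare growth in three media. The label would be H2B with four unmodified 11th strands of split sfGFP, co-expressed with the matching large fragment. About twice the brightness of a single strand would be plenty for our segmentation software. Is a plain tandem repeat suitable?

Most people would simply repeat the native strand, and here that is right. Plain repeats disappoint with split mNG3A, where four on H2B in HeLa add only about a third to the signal of one, and the strand needs its tail replaced with aspartates. Your tag comes from sfGFP, however, whose strands more than double their signal at four copies with no alteration. That meets your requirement. Order the construct as drawn, set the exposure on your labeled cells as usual, and go ahead with the growth comparison.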